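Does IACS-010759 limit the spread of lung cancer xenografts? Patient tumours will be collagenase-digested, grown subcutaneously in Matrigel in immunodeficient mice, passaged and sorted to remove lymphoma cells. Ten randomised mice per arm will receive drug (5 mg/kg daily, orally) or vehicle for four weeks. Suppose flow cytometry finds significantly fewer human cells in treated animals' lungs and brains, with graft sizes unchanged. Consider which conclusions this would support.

The result would support the conclusion that IACS-010759 reduces spontaneous spread of these xenografts to lung and brain, at a dose that does not measurably slow growth of the primary graft.

The unchanged graft sizes matter because smaller tumours generally shed fewer cells, so a drug that merely slowed growth could appear to act on metastasis. Here both arms carry similar amounts of tumour for the same time. Randomisation guards against starting differences, and digestion, Matrigel and passaging are common to both arms.

One might wonder whether the human cells counted are really lung cancer. Human B cells carried over in patient tissue can grow into lymphomas in immunodeficient mice, and a general human marker would detect them too. To explain this result, however, they would have to make up a substantial share of the disseminated cells, and the grafts were sorted to remove them. The counts can reasonably be read as carcinoma burden.

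Because IACS-010759 inhibits mitochondrial complex I, the finding fits the idea that spreading cells depend more on oxidative phosphorylation than cells in an established subcutaneous mass do. An endpoint count combines escape from the graft, survival in blood, seeding and early outgrowth, so it does not identify which step is affected. It does show that treated mice carry less metastatic disease in both organs for the same primary tumour size.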